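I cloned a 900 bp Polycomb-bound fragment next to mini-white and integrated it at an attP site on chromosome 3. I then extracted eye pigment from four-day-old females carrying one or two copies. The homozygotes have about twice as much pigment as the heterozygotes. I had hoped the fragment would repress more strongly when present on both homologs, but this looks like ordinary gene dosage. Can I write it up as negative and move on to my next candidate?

The usual reading treats twofold as the unsilenced baseline, but mini-white alone can rise far more than that in homozygotes, depending on the landing site. Your doubling could conceal pairing-sensitive silencing (PSS).

Integrate the identical reporter without your fragment at the same attP site. Measure heterozygotes and homozygotes of both lines, matched for age and sex, with 30 to 50 heads per extraction. Then calculate:

PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote)

Carry through the uncertainty from all four measurements. A score near 1 means little or no PSS, and one clearly above 1 indicates PSS. If your control doubles, you score 1, but if it rises sixfold, your present data score 3. Evidence on the size of this baseline is limited, so you cannot borrow a value.

Report all four pigment values and the control/test ratio for each zygosity. Until you have the control, call PSS undetermined. Even with a score of 1, try other sites, each with its own control, before dropping the fragment.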